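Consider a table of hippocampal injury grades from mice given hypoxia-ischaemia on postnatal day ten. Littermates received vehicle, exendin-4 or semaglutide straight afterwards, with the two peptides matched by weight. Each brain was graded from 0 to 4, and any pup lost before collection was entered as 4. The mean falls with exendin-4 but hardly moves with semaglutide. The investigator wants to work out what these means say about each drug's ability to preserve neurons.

Measure glucose in injured pups before dosing and at 30 minutes, 2 hours and 24 hours. The reason follows from how grades arise. With a fraction d dying,

mean grade = 4d + (1 − d) × survivors' mean.

Semaglutide can cause prolonged hypoglycaemia where equally dosed exendin-4 does not. That can raise both d and survivors' damage, offsetting protection, so an unchanged mean cannot establish inactivity. Report both quantities. If glucose falls, retest at 0.25 µg/g with 2 mg/g oral glucose against supplemented vehicle, confirming correction. Masking remains unproven, so test it by supplementing the original dose too.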